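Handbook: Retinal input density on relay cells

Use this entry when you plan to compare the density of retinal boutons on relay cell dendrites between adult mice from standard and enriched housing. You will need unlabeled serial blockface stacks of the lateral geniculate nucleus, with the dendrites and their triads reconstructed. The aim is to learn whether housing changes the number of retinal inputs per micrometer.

1. Shortlist boutons with pale mitochondria. Appearance cannot prove retinal origin here, because interneuron dendritic terminals overlap retinal boutons in volume and some are pale too.
2. Follow each candidate through consecutive sections and exclude any that receives a synapse, since these interneuron terminals both send and receive. Leave truncated boutons with no visible input unresolved.
3. Have an independent scorer check how many fully contained pale boutons receive synapses in your stacks, because results differ between labs.
4. Calculate density from the boutons that pass, and call them putatively retinal.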